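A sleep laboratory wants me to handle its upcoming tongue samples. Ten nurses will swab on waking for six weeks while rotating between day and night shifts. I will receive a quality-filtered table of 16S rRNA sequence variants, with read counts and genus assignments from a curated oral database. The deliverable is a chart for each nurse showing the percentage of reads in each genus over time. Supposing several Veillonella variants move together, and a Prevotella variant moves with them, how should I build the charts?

I'll add up the reads by assigned genus within each sample, as usual. The laboratory wants genus percentages, and those totals do not depend on which variants share a cell.

Synchronized variants would matter if I were using their synchrony to decide what counts as one organism. On the human tongue, some variants from different families rise and fall nearly together, and fusing them on that evidence would very likely make two organisms look like one. Here, the genus assignment does all the grouping. The Veillonella variants could be gene copies in one strain or come from several strains, and their reads belong in the Veillonella total either way. The Prevotella reads go under Prevotella however closely they follow. A search of whole genomes to see which variants occur together would change nothing in these charts.

The work therefore comes to five steps.

1. I'll attach the nurse, date and shift type to each sample, so that each person's series stays separate and in order.
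2. I'll sum the counts of all variants with the same genus name in each sample. Variants without a genus assignment will go into an unclassified group, so their reads stay in the total.
3. I'll divide each genus sum by the sample's total reads and multiply by 100. If a sample had 20,000 reads and its Veillonella variants added up to 3,000, that would be 15%.
4. I'll draw one stacked bar per day, keep the same genus colors for every nurse, and mark the night shifts along the time axis.
5. I'll label the vertical axis as percentage of 16S reads and name the reference database in the caption.

I can write that script now, and I'll run it and send the ten charts as soon as the table arrives.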